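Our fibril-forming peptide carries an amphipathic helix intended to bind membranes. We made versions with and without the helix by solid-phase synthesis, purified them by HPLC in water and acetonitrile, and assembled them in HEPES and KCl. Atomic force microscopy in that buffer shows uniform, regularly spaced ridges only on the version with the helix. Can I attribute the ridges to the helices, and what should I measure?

Yes, that is the reasonable reading. Such features become ambiguous when a membrane-binding protein comes from cells, because lipid carried through purification can disappear along with its binding domain. Your peptides were chemically synthesized and have met neither cells nor detergent, so there is no source for that cargo.

Go ahead with the ordinary comparison. Measure ridge height and spacing in independent assemblies, imaging both versions at matched force. Estimate ridge volume, allowing for tip broadening, and check that the underlying fibrils look alike. Then report the ridges as helix-dependent peptide structure.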